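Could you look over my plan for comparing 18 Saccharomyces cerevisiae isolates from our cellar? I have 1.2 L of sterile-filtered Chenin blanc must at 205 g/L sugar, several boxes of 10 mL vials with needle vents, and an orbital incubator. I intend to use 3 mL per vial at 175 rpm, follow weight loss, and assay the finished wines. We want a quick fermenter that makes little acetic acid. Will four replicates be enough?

Before settling on replication, raise the fill to 5 mL and switch the shaker off. This is the most repeatable arrangement tested for these vials. Shaking makes replicates disagree more, probably by bringing in oxygen.

It also changes the trait you are selecting. Shaking 5 mL usually lowers acetic acid, whereas shaking 3 mL sends both acetic acid and acetaldehyde far above wine levels. Your mean CO2 curves could still match those of a larger shaken fermenter.

Experience differs between laboratories, so start with four isolates in six vials each, both static and shaken. Calculate each trait's coefficient of variation (100 × standard deviation / mean) within isolates, then average across isolates. Add these averages separately for kinetics and metabolites, and favor the condition with the lower totals. That scatter will also help you judge whether four replicates suffice.

Throughout, inoculate at 2 × 10⁶ viable cells/mL, vent through 26G needles, hold at 24 °C, and weigh two or three times daily. Compare acetic acid only once residual sugar is below 1.5 g/L.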